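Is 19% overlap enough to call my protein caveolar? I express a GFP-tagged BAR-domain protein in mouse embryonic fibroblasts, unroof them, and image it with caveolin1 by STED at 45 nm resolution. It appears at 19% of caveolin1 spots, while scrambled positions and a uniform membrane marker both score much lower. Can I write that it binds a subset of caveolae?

Not yet. Caveolae commonly sit next to clathrin structures, and a protein on those rims can produce that much overlap while passing both your controls.

Stain your protein, caveolin1, and clathrin together. Check each caveola for signal within about 75 nm, then tally those near clathrin separately from those more than 100–150 nm from its edge. That distance is only a reasoned guess, so test several. Make your claim if the distant caveolae retain signal above chance and above dynamin2, run alongside as a clathrin-associated reference. Otherwise, it remains unproven.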